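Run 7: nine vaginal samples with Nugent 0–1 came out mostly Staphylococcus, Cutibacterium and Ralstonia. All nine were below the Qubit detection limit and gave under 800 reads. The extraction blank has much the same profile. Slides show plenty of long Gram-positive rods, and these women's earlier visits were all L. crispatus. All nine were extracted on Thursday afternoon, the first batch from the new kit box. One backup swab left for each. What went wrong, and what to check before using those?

Thursday's extraction almost certainly failed, and you sequenced the background. Those genera are typical skin and reagent contaminants, they match the blank, and the slides show the swabs had plenty of bacteria. Contamination alone wouldn't explain the missing DNA. Mark all nine as technical failures.

These are the likely causes, in order:

- Ethanol was left out of a new wash concentrate, or the wrong amount was added, so the DNA washed away. Check the lid, liquid level and whoever opened the box. If in doubt, prepare a fresh bottle with 96–100% ethanol.
- Another reagent was misprepared or swapped. Look for precipitated lysis or binding buffer, unreconstituted proteinase K or omitted binding ethanol, and confirm it's the same kit version. Warm precipitates back into solution as the manual directs.
- A step was missed that afternoon, such as bead beating or elution with the right buffer. Skipped bead beating alone should still leave measurable human DNA, so it fits less well.
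- The lot is faulty, which is worth pursuing only if correctly prepared reagents also fail.

Before touching the backups, extract identical aliquots of a pooled volunteer swab or Lactobacillus culture three ways: the new box as it stands, the new box with fresh wash buffers, and a known good kit. Include blanks, then run high-sensitivity Qubit and 16S qPCR. If fresh washes restore the yield, you have your answer. If only the good kit works, suspect another reagent or the lot. If all three work, it was probably handling on the day.

A human-target qPCR on the failed eluates also helps. Little or no signal means general DNA loss, while plenty points to poor bacterial lysis.

Once the control yields well, extract one backup alongside a positive control and blank, then do the other eight. Keep half of each lysate and the flow-throughs until you've confirmed the yield, and check anything else extracted from that box.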